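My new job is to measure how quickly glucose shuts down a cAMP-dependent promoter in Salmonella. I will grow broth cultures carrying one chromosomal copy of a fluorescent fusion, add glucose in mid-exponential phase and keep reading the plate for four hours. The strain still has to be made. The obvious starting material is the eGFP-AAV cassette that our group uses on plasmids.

I'll build it with mNeonGreen-ASV instead. Our cassette's record on plasmids doesn't tell me whether I can see one copy. In some Salmonella, possibly only one strain, single-copy AAV and LVA reporters are dark in a plate reader even when strongly driven. My promoter could look repressed before I add any glucose.

Changing only the tag would leave turnover slow, since eGFP-ASV takes hours to clear. mNeonGreen-ASV gives up about 40% of its brightness and halves within about an hour without new synthesis.

Because labs disagree on these tags, I'll make untagged and AAV versions at the same locus too. I'll read three independent glucose-free cultures of each against nonfluorescent cells, starting by verifying a clear untagged signal. Next I'll add 10 µg/ml chloramphenicol with 50 µg/ml spectinomycin and log fluorescence and OD600 every 10 minutes for three hours. The tagged-to-untagged ratio will show how much of any lag belongs to the reporter.

A clearly visible AAV strain would let me choose on speed. Failing that, I'll use ASV if it resolves the drop, and a plasmid if it doesn't.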